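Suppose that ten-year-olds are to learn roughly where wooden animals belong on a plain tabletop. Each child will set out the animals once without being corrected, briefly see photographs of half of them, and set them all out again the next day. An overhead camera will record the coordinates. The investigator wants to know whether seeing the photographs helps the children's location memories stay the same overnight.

**1. The usual score is final distance from the correct spot minus initial distance from it. What does this miss?**

It misses movement around the correct spot, because a distance carries no direction. Imagine a zebra placed 4 cm east of its home. The next day, it is placed 3 cm north of that first answer, leaving it 5 cm from home. The score registers 1 cm of change for a 3 cm move. An animal that wanders can thus look much like one that stays put, hiding any steadying effect of the photographs.

**2. How should the placements be prepared and scored?**

Set aside wild guesses from the first test, as there is little sense in measuring from them. Match the photograph and no-photograph sets on initial error. Then take two straight-line distances from every next-day placement. Drift runs to that child's own first placement and describes stability. Error runs to the correct spot and describes accuracy. For each, square the horizontal and vertical differences, add them, and take the square root. The zebra has 3 cm of drift and 5 cm of error. Both belong in the report, because a child can faithfully repeat a mistake.

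**3. Which score should lead the analysis for these children?**

Young adults who learn screen locations approximately put about three in four next-day answers nearer their own uncorrected placements than the targets. Children at a table fall outside that established pattern, so check before comparing conditions. Combine both sets of animals and find each child's average drift and average error.

If drift is clearly lower for most children, their offsets persist, whatever produces them, and drift should be used to test stabilization. If it is not, noisy first placements or next-day guessing could be obscuring real offsets. In that case, lead with error and present drift next to it.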